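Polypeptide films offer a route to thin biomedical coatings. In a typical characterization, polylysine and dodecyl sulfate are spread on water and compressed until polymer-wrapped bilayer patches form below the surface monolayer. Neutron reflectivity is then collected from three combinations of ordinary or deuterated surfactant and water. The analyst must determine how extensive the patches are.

Most people first fit one structure to every curve. However, patch coverage may change with isotopic composition, even becoming undetectable in a third contrast after two agree. Share the monolayer parameters, including bound polymer, and all thicknesses. Then simulate and fit the volume fractions of the bilayer and its attached polymer separately for each contrast, allowing both to reach zero. Keep them separate only if the fit clearly improves, and read zero as no patches resolved. The effect is not established for every polymer, so check each composition with repeat films and ellipsometry.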